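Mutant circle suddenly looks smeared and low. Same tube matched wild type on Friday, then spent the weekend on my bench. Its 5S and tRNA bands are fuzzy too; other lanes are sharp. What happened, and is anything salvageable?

Most likely the RNA degraded over the weekend, through trace RNase or metal-catalysed hydrolysis. The fuzzy 5S and tRNA show that the whole sample is affected, while the sharp neighbouring lanes clear the gel and buffer. One nick opens a circle, and further cuts give a low smear. Friday's result is the one to believe, and this says nothing about the mutant's stability.

The less likely possibility is that evaporation concentrated the sample, so excess salt or RNA distorted the lane. If the volume has dropped, ethanol precipitate some, wash with 75% ethanol and rerun Friday's amount beside wild type. Check the large rRNAs on agarose too. Intact rRNA and restored sharp bands would mean the sample is usable.

If it is degraded, cleanup won't repair it. It may still serve for RT-PCR and sequencing across the junction with a short amplicon, but don't use it for abundance, circle fraction or half-life. RNase R might enrich surviving circles, but can't restore the original proportions.

For anything quantitative, use a frozen aliquot or extract again, with wild type alongside. Resuspend in fresh RNase-free water or 10 mM Tris, pH 7, with 0.1 mM EDTA, and store single-use aliquots at −80 °C, so a forgotten tube only costs you one lane.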